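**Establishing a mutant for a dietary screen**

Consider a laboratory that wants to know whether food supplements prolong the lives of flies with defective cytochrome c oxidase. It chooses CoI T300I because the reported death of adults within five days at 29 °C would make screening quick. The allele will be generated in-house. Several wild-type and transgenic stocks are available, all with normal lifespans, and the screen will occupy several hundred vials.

The five-day lifespan belongs to a combination of two mitochondrial sites. T300I is lethal when another subunit, CoIII, has leucine at position 109. With proline there, lifespan, climbing and ATP are essentially normal. Neither residue troubles a fly on its own, and proline is the usual one. A laboratory that mutates any healthy stock and verifies CoI will therefore probably have no defect for its supplements to correct.

The decisive step is choosing the maternal donor. Sequence the full mtDNA coding region from the cultures on hand, and align it with that of the original mutant or its parent. Use the original lineage or the nearest match that is homoplasmic for leucine 109. Keep this lineage on the female side of all crosses, since males can deliver transgenes but not mtDNA.

After selection, establish homoplasmy at both positions, and place mutant and donor in a common nuclear background. Run a small survival test before committing to the screen. Survival beyond five days calls first for a look at CoIII, and finding proline means remaking the mutant from a leucine donor.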